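A step driven too hard can deliver less of what you want, because the extra drive also feeds side reactions. I learned to look for this by reading about microbes that turn an acid into an alcohol by way of an aldehyde. Leftover acid tempts you to install the fastest aldehyde-making enzyme. Yet a much slower one can give more alcohol in a fermenter, possibly because less reactive aldehyde lingers awaiting the next enzyme.

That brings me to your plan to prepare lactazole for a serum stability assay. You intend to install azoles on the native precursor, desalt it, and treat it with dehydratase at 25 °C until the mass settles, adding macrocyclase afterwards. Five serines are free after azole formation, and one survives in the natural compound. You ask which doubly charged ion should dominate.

You too would let one enzyme work far ahead of its successor, leaving an intermediate open to further change. Your dehydratase stands where the fast enzyme stood, and the linear peptide is the lingering aldehyde. No cells get hurt here. The enzyme simply acts once more, and you would measure the stability of the wrong molecule.

Expect m/z 692.20, from Dha4-lactazole, with little native ion at 701.2. Preinstalled azoles leave all five serines available, so dehydration removes 90 Da instead of 72.

Please don't copy the microbial remedy and merely slow the enzyme, because the known control here is macrocyclase timing. Added with the dehydratase after azole formation, it gives the opposite error, 18 Da heavy, probably by capturing the peptide early. Put every enzyme in at the beginning, at 1–2 µM each, leave them overnight at 25 °C, and confirm the product against authentic lactazole.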